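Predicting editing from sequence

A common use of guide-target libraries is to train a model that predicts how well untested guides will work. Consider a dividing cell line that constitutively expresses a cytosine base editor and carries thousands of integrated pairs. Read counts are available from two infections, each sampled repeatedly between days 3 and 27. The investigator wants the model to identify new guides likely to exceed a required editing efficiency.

A model inherits any bias in its training values, so begin by deciding which harvests supply them. The final harvest is tempting because edits accumulate within a cell lineage. Sequencing, however, measures a changing population. If editor activity is costly, less active cells spread even at high coverage. From around the third week's end, editing can decline and replicates can separate. A model trained on those values may reject useful guides, and testing on the same harvest will not expose the bias.

Require 100 reads per guide in all compared samples, and trace mean C-to-T editing at positions 4–8 over time. Identify consecutive days near the maximum that agree across infections and with each other. Days 10–17 are the starting guess, drawn from a single cell line. Extend that period only while editing and agreement persist.

For each infection, guide and position, compute summed edited reads / (summed total reads × correctly paired fraction), measuring pairing in an early sample. Inspect replicate correlations and mean squared differences, then merge the infections and train the model.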